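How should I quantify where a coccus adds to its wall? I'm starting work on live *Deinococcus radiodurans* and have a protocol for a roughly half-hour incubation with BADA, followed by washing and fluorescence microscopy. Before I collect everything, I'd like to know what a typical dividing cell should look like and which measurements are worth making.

**Best answer:** Expect a green rim with essentially nothing across the middle. Although the septa are growing, this treatment barely marks them, so brightness cannot rank the growth sites. Nobody knows why. Poor access for the bulky dye is only a guess.

Add a membrane stain to see those septa. Use about 30 µM BADA at 30 °C, add 15 µM Nile Red after 15 minutes, and wash 15 minutes later. View the channels individually to verify the pattern, which is not widely tested and may differ with HADA or other species.

Then measure lengths. Photograph some cells immediately and others after one doubling in the incubator, selecting freshly separated, symmetric pairs without new ingrowth. At the start, record a single cell's green outline and red-only septum. That cell becomes a pair, with the former septum exposed outside, so afterward record both colors around a whole pair, ignoring its internal partition.

Longer green stretches indicate peripheral expansion, and longer red-only stretches indicate expansion of former septum. Expect both. This assumes normal doubling and an immobile label.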